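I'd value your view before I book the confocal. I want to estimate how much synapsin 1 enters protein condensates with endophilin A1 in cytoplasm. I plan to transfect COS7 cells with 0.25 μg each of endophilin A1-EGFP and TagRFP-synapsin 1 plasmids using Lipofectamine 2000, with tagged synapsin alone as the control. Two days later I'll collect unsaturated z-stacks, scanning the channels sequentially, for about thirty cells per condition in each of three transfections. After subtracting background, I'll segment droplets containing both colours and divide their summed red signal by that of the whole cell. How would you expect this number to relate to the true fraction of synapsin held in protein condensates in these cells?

If this number turned out wrong despite a diffuse synapsin-only control, the step to suspect would be treating every two-colour spot as a protein condensate. Endophilin bends membranes and synapsin clusters small vesicles, so a vesicle cluster could carry both colours, look round and be absent from your control.

To change the answer, though, such clusters would have to hold a substantial share of the segmented red signal. Endophilin is largely cytosolic, and its membrane assemblies tend to be tubules or small, transient endocytic spots. COS7 cells lack synaptic vesicles, and you aren't supplying a protein such as synaptophysin to generate similar ones. There is also a direct route to droplets, since dimeric endophilin's SH3 domains can bind the proline-rich region of oligomeric synapsin. I therefore expect large, round cytoplasmic bodies to be mainly protein condensates, although claiming that they contain no membrane would take correlative electron microscopy.

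The other thing your control cannot reveal is signal lost in segmentation. Condensates below the resolution limit will be counted as diffuse, and tight masks lose blurred light from droplet edges, while generous masks include some cytoplasm. This would matter greatly if most droplets were barely resolved, but should be modest for bright, micron-sized ones. Expanding and shrinking the masks slightly will show the size of the edge effect. TagRFP accumulating in lysosomes could add to the denominator, but requiring both colours largely keeps it out of the numerator, because EGFP is quenched there.

I would book the confocal and expect your ratio to be a reasonable estimate of the fraction of tagged synapsin in condensates, probably somewhat low. Report it as the fraction in resolvable endophilin-positive droplets, and plot it against each cell's total red and green signal, because the true fraction will vary with expression.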